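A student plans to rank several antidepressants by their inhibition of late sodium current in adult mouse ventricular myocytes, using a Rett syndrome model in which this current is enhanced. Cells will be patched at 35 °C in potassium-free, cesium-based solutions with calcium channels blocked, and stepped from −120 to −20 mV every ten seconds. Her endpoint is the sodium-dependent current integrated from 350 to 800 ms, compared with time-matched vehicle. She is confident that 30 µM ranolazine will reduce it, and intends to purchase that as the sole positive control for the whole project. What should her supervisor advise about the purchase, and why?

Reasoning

Ranolazine is an established inhibitor of cardiac late sodium current, so I am looking for a reason it might fail in this particular preparation. The disease model comes to mind first. If loss of MeCP2 function raised the current through a different sodium channel isoform, sensitivity could change. But ranolazine also inhibits several neuronal isoforms, and the Rett mutation leaves the channel's drug binding site untouched. I see little reason to expect resistance.

Its poor selectivity at 30 µM is my next concern. Ranolazine blocks potassium channels, so it could fail to shorten an action potential even while inhibiting late sodium current. She is measuring sodium-dependent current under voltage clamp, however, with potassium replaced by cesium and calcium channels blocked. Those competing effects are largely removed from her endpoint.

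Could the protocol hide the block? Ranolazine's action depends on channel state and use, and ten seconds at −120 mV favours recovery from block, so it may look less potent than during rapid pacing. Still, 30 µM is above the usual half-inhibitory concentrations for late current, and her window opens after 350 ms of depolarisation, giving the drug time to bind. I would expect clear, though probably incomplete, inhibition. Rundown at 35 °C could imitate that, but the time-matched vehicle accounts for it, and the enhanced current makes a reduction easier to resolve.

That leaves whether one positive control is enough. Its job is to show that the assay detects inhibition, and sodium dependence already establishes what she is measuring. A second blocker would add little to the ranking.

I am fairly confident her expectation is right. Her supervisor should approve ranolazine as the sole positive control and let her proceed as planned.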